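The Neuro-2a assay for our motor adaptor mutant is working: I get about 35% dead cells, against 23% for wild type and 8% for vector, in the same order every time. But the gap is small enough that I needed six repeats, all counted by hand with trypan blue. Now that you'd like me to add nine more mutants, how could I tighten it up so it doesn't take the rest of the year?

I'd move to 96-well flow cytometry and score death only in transfected cells. Untransfected cells are probably diluting your 12-point gap, and counting 200 cells by hand adds about three points of sampling error per sample.

1. Mark the transfected cells. Use an existing fluorescent tag, or co-transfect GFP as about a fifth of the DNA. H2B-GFP is best because soluble GFP leaks out of dead cells.

2. Run one pilot with vector, wild type and your current mutant. Try 25, 50 and 100 ng of construct per well, keeping total DNA constant, and read at 24, 48 and 72 hours. Wild type is somewhat toxic itself, so a lower dose may widen the gap. Choose the condition with the best separation relative to scatter. If the gap stays too small and Neuro-2a expresses a redundant paralog of your adaptor, their combined activity might be making wild type toxic. Try the three constructs 24 hours after control or paralog siRNA, and keep the knockdown only if it widens the gap and leaves vector cells healthy.

3. Collect everything. Pool the medium with the gently detached cells, since many dead Neuro-2a cells float. Add DAPI or DRAQ7 and record around 5,000 GFP-positive cells per well, keeping the scatter gate wide enough for shrunken cells. Set gates with untransfected and heat-killed samples.

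4. Test all the mutants together. Ten mutants, wild type and vector in triplicate take 36 wells, so you can avoid the plate edges. Use master mixes, similar passage numbers and endotoxin-free plasmids prepared in parallel.

5. Plan on three or four independent transfections, checking that number against the scatter in the new assay. Average the wells within each run and compare each mutant with wild type using Dunnett's test, with run as a blocking factor so daily shifts don't swamp the effect.

Blot the panel once, because a poorly expressed mutant can look harmless, and confirm hits with a second DNA prep. Also count one pilot condition with trypan blue to connect the new results to your six repeats.

If cytometer time is scarce, automated imaging with Hoechst and propidium iodide, added without washing, works well and avoids harvesting. Once the constructs are ready, either route should take about four to six weeks.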